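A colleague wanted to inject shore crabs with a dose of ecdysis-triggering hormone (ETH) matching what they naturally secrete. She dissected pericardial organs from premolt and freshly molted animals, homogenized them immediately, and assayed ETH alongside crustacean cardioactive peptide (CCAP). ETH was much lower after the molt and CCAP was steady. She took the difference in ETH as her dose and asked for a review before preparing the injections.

The freshly molted organs were dissected when nearly transparent and extremely fragile. ETH is concentrated on their easily lost anterior and posterior bars, so incomplete recovery alone can resemble roughly 95% depletion. CCAP occurs throughout the organ and cannot vouch for those bars. Her dose may therefore represent hormone left in the carcass.

She should repeat the comparison using only organs whose bars are verified intact before extraction, with any recovery marker sharing ETH's location. Meanwhile, she can base a starting dose on peak hemolymph concentration × hemolymph volume, remembering that this ignores clearance.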